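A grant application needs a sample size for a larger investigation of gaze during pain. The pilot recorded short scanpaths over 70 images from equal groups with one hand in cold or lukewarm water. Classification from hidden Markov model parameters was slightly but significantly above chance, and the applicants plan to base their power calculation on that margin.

Fitting starts randomly, so the observed margin equals the seed-averaged margin plus a seed-specific error. Averaging over images can leave that error large enough to decide significance. Permutations reuse the fits and therefore cannot measure it. A lucky seed would thus make the planned sample too small.

Measuring the error requires repeating the fitting, cross-validation and participant-level permutation under at least ten preselected seeds. Confirm that shuffled accuracy is near 50%, investigating leakage if it is much higher. Report every seed's accuracy and p-value, plan from the whole range, and call inconsistent significance fragile.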